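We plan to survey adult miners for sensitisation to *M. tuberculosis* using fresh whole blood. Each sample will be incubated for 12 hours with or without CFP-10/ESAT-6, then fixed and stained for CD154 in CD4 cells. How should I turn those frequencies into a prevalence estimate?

Add IFN-γ, TNF and IL-2, and count cells making any of them. Require a significant excess over each miner's control (MIMOSA mixture model, false discovery rate at most 0.01) and at least threefold background. In thawed adolescent PBMC stimulated overnight, subtracted CD154 appears in most future converters while their interferon-gamma release assay (IGRA) is still negative. That pattern is unproven in adult whole blood, and labs' results vary, so check whether CD154 distinguishes IGRA-negative from IGRA-positive miners. Start by estimating prevalence from the cytokines.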